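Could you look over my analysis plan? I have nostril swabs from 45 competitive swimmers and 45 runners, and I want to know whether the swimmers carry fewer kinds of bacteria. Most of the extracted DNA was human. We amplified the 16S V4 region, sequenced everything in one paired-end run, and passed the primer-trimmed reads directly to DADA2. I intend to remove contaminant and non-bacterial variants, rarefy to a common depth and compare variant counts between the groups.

Rare bacteria are detected from few reads, so losing some can erase them from a count. That matters in host-rich shotgun data, where removing human reads with very-sensitive-local, unpaired Bowtie2 can cut Sylph richness by about two-thirds. Your reads, however, are 16S amplicons that went directly to DADA2. They were never filtered against a human genome, so you have no alignment stringency to test.

Go ahead as planned. Remove contaminant and non-bacterial variants, choose a depth from the rarefaction curves, and report the difference between groups with a confidence interval.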